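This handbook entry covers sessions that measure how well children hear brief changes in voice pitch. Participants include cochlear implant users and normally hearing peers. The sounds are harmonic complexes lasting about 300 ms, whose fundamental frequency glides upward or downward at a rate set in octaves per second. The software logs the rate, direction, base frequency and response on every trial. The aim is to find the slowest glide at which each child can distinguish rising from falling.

1. Avoid asking "up or down?" about single sweeps. Listeners call high sounds "up", including steep falls, even with a randomized base.
2. Draw one base per trial from 100–150 Hz. Make both directions span base to base × 2^(rate × duration), so their heights match.
3. Play either sweep, then its copy and reversal in shuffled order. Ask which differed, since height barely sways that choice.
4. Fit each direction allowing generous lapses, because children plateau early. Report the rate where the fitted accuracies' z-scores sum to 0.77.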